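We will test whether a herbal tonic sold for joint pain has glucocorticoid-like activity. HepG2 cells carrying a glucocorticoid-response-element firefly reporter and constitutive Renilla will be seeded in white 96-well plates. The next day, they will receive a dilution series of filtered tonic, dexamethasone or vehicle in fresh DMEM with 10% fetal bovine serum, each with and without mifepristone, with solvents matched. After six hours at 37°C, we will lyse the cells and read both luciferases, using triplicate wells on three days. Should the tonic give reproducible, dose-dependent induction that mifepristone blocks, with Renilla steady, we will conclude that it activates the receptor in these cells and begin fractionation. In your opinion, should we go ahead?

I am asking what could produce induction, blockade by mifepristone and steady Renilla without the tonic activating the receptor. Some plant compounds bind and stabilize firefly luciferase, raising its signal while leaving Renilla untouched. However, that should also lift the residual signal in mifepristone wells above mifepristone alone, so the fold induction would tend to persist. Since every condition is run with and without antagonist, this design should expose it. Coloured constituents would generally absorb light, which makes them a poor explanation for a blockable increase.

Serum deserves a closer look because it contains some cortisol. The tonic might free that cortisol from binding proteins or slow its inactivation, as liquorice constituents can, and mifepristone would block the result. But fetal bovine serum diluted to 10% should supply roughly low nanomolar concentrations at most, leaving little to amplify. Even then, the receptor would really have been activated in these cells, and the proposed conclusion makes no claim about direct binding. I don't see a need for stripped serum at this stage.

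Mifepristone also blocks progesterone and androgen receptors, which can use the same response element. HepG2 cells have little functional expression of either, so that ambiguity seems remote. Toxicity from the combined treatment could imitate blockade, but six hours is short and substantial damage should lower Renilla.

Finally, a joint pain tonic could contain undeclared dexamethasone or prednisolone. That would undermine a claim that the herbs were responsible, but the claim here concerns the tonic itself, and fractionation is how an adulterant would be found.

I would go ahead as planned. I am fairly confident that the specified pattern would carry little risk of misleading you about receptor activation in these cells, and it would justify fractionation.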